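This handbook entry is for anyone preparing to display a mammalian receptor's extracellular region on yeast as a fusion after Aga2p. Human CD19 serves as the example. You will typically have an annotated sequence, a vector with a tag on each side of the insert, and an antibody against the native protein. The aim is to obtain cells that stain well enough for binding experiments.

Most people first clone everything up to the transmembrane helix. With CD19, this brings along the native signal peptide and 13 largely hydrophobic membrane-proximal residues, which severely reduce both tags and nearly abolish conformational binding. They probably compromise folding too.

1. Mark the signal peptide and hydrophobic stretches outside the predicted fold. In other receptors, these may also be harmful.
2. Choose cuts that spare structural cysteines and needed epitopes, because overtrimming can lose binding. Use P20 to P278 for CD19, and try exon junctions elsewhere.
3. Build versions with and without each segment together, since extra clones cost little compared with a library.
4. Measure both tags and antibody binding in three independent inductions, so that culture variation does not decide the winner.
5. Hold cells for 10 minutes on ice or at 45, 55, 65 or 75 °C, then cool and stain. Binding lost to heat confirms that the antibody reports folding.
6. Keep the version with the best binding and display. If tags are good but binding is weak, as with trimmed wild-type CD19, mutagenize that version and sort for binding relative to display.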